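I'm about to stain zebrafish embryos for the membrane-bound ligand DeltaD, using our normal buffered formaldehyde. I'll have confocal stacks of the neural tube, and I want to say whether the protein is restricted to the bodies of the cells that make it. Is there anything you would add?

Add a second fixative. In purple sea urchins, the cytoskeleton-stabilizing fixative PEM reveals most dorsal Ephrin staining on thin basal threads. On limited evidence, ordinary formaldehyde misses these while still labeling the right tissue. Whether your ligand behaves similarly is not established.

Divide one clutch between your fixative and PEM (formaldehyde in PIPES, EGTA and magnesium). Stain for DeltaD and actin, then image basal surfaces and the adjoining space with identical settings. Switch if ligand-bearing threads appear only with PEM, and keep your protocol if both show them.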